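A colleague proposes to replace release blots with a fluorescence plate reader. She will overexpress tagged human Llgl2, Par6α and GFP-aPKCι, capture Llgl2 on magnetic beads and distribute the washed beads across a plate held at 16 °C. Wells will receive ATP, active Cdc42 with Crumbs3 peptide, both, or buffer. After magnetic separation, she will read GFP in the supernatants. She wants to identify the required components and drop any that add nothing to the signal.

The readout is reasonable, but the plan needs an ADP preload. A plate reader sees the same bead-bound complex as a blot, and ATP alone dissociates most of it in the first few minutes. Her ATP wells would be near the maximum, inviting her to drop the regulators. Once loaded with ADP and Mg²⁺, the complex gives up little kinase to either ATP or the pair, and dissociates fully with both.

Loss of ADP during isolation seems the likeliest cause, as it would spare the kinase a slow step that the regulators accelerate. Plain inhibition by added ADP, with independent loosening by the regulators, has not been excluded.

I recommend this layout.

1. Fill three blocks of wells from one bead batch. Mock-load the first, preload the second with 10 μM ADP and 10 mM MgCl₂, and give the third its ADP only when the reaction starts. Final ADP and ATP must match between the second and third blocks.
2. Keep her four conditions within each block. Use 100 μM ATP, and supply the regulators as 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
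3. Maintain 16 °C until separation, harvesting separate wells at 2.5 and 15 minutes.
4. Subtract blanks and express supernatant fluorescence as a fraction of the total kinase per well.

Should both ADP blocks show equal suppression, she should suspect competition with ATP. Should neither show any, she can extend loading until ATP-only release levels off, remove subsequent nucleotide-free rinses and vary the ADP:ATP ratio. Whether those changes help remains to be shown, and continued failure would point to other causes, including a missing partner.

If suppression appears only in the preloaded block and the regulators overcome it, she should build preloading into every plate and keep both regulators.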